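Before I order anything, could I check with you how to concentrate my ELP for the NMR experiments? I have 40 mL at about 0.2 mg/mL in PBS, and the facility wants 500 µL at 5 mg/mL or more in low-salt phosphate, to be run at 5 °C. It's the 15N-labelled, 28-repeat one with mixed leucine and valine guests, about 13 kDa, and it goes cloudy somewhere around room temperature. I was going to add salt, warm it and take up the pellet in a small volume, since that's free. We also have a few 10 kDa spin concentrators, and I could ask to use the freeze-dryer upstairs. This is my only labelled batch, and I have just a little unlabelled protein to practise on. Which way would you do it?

I'd order 3 kDa spin concentrators, the 15 mL size, and do everything at 4 °C. You have about 8 mg and need 2.5 mg, so there is room for some loss. I'd avoid salt and warming here, because recovery is poor from dilute solutions and short leucine-rich ELPs can stay aggregated even on ice, especially when concentrated. Your 10 kDa units could let a flexible 13 kDa chain through.

The main uncertainty is whether it stays soluble at 5 mg/mL, since the transition temperature falls as concentration rises. Use your unlabelled protein to test that first. Even 0.25 mg gives 50 µL, which you can concentrate in a small 3 kDa unit and hold at 5 °C for as long as the NMR run will take.

For the labelled batch, I would work as follows:

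- Rinse the membrane, chill the rotor thoroughly and start with half the batch, keeping the rest in reserve.
- Exchange the buffer while the protein is dilute. Dialyse with a 3.5 kDa membrane against two or three 2 L changes of 20 mM sodium phosphate, around pH 6.5, or the facility's preferred buffer.
- Spin at 3,000 to 4,000 g, mixing every 10 to 15 minutes so that protein doesn't build up at the membrane. Keep the flow-through, and stop if you see haze.
- Finish at about 475 µL, add 25 µL of D2O, spin cold and measure the concentration, using 205 nm if there are no aromatic residues. Add the second half if you fall short.

If haze persists on ice, bath sonicate on ice for 30 minutes before any cold spin, or you may pellet your labelled protein. This doesn't work in every lab and is uncertain for your sequence at 5 mg/mL, so check it on the unlabelled sample.

Freeze-drying from water is the fallback if the protein sticks to the membrane, but first check that unlabelled material redissolves in cold buffer. If solubility is the limit, ask about running at 2 to 3 mg/mL, which is usually ample for an HSQC.

Carry the sample on ice and have the probe at 5 °C before loading, because a few minutes at room temperature could cloud it.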